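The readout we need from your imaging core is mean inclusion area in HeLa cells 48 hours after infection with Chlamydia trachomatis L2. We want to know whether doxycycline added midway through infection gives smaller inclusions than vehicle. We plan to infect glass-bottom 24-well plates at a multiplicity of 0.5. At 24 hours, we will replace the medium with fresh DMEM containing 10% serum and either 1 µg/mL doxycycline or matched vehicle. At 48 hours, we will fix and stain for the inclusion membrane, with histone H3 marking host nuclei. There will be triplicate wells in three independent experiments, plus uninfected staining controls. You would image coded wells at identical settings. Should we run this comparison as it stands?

The comparison first requires that inclusions still have room to grow when treatment starts. At 24 hours, L2 inclusions are well established but continue to expand substantially over the next day. Doxycycline at 1 µg/mL is well above the inhibitory concentration, enters host cells and blocks the bacterial translation that supports this expansion. Binding to 10% serum should not erase that margin, and both arms receive the same fresh medium.

The next question is whether treatment could distort the measurement. Doxycycline will curtail synthesis of inclusion membrane proteins, so staining may be dimmer. However, these proteins have already been inserted by 24 hours, and area depends on locating the outline of a vacuole several micrometres wide, rather than on its total brightness. Histone H3 only locates host nuclei, so variation in that signal does not enter the area measurement.

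Multiple infection could matter if treatment impaired inclusion fusion. At a multiplicity of 0.5, about 39% of cells should be infected and 9% multiply infected. Roughly three quarters of infected cells therefore begin with one inclusion, and much of the fusion in the remainder precedes treatment.

By 48 hours, some vehicle-treated inclusions may have been lost through lysis or extrusion. Losing the most mature inclusions would tend to lower the vehicle mean, narrowing the expected difference rather than creating it. A single endpoint also cannot distinguish shrinkage from arrested growth, but either would answer the question of whether treated inclusions are smaller than vehicle controls.

Finally, uninfected controls reveal nonspecific staining, coded wells and identical settings limit imaging bias, and three independent experiments provide reasonable replication for an effect expected to be large.

None of these risks undermines the intended readout. The comparison should be run as it stands.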